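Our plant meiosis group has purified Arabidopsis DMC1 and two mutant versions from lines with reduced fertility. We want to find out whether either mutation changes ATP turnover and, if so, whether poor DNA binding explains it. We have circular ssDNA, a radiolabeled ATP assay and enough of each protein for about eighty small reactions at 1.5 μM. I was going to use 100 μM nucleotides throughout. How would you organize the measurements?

Choose the DNA concentration from a titration, because it could decide your answer. You are proposing almost 70 nucleotides per protomer. The related human RAD51 is most active near 3 and slows with further DNA, enough for wild type to resemble a variant with nearly twofold lower turnover. Evidence for that masking is narrow and the cause of the decline is unknown. Your DMC1 may simply level off, so check it in your own buffer.

1. Measure all three protein concentrations carefully. At 1.5 μM protein, your starting point of 3 nucleotides per protomer is 4.5 μM nucleotides.

2. Give each protein 0, 1.5, 3, 4.5, 6, 9, 15 and 45 μM nucleotides with 1 mM ATP, and take rates from linear time courses. Extend the series if activity is still climbing. Give this step first claim on your material, since flat rates at high DNA alone cannot show that you have reached the maximum.

3. Overlay the curves and find each optimum. A mutant with a reduced maximum at the wild-type ratio, which extra DNA cannot restore, is probably not limited by binding. One whose maximum lies at a higher ratio may bind or assemble poorly. For that mutant, confirm the concentration, use an independent test such as a gel shift, and publish the entire curve.

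4. Examine the reactions with little or no DNA. A mutant can have a raised basal rate and a reduced maximum, so give absolute rates beside fold stimulation.

5. Where the optima agree, fix DNA there and run ATP from about 5 μM to 1 mM in triplicate. Fit v = kcat[E][ATP]/(Km + [ATP]), using 1.5 μM for [E]. This exposes Km changes that saturating ATP would miss.

6. Before describing either mutant as unaffected, verify that the wild-type reference was near its own maximum. Assay strand exchange too, because reduced hydrolysis need not prevent it.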